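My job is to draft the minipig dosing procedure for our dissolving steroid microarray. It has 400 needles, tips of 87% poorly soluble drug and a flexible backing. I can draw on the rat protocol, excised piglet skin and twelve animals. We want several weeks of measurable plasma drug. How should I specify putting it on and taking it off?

Both handy guides to timing are systems that may run faster than mine, and a limit taken from them would make sluggish delivery look like none. I remember that a dye timed in growing yeast hasn't reached the vacuole when older cultures are given the same wait.

Here, tips that haven't yet separated would go into the bin, and I would blame the formulation. Such tips can dissolve in hours in excised skin yet take days in a living minipig, possibly because it is drier.

I'll therefore let live pigs decide, with four each at 24, 48 and 72 hours under the final dressing. I'll examine the patches, assay them with dressings and wipes, and track plasma past removal. The procedure will specify the shortest tolerated wear with no remaining tips, stable residue and continuing exposure.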